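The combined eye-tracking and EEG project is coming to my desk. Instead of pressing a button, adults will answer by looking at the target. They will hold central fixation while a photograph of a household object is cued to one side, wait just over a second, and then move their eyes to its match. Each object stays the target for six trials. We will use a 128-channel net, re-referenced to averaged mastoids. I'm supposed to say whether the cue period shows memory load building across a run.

My first instinct is to score the late positive component and call any increase load. But these are still adults searching consecutively for one photographed object. In that task, voltage at 475–700 ms is generally negative and gets less so, while performance improves and contralateral delay activity (CDA) weakens. Each of my 128 channels still sums overlapping sources, so an upward shift could equally be a negativity receding.

The load answer has to come from time to fixate the target, choice accuracy and CDA, since that tracks storage. I'll compute CDA as contralateral minus ipsilateral voltage over 300–1000 ms at the sensors matching PO7/8 and P7/8, using trials with steady fixation.

Before scoring, I'll inspect scalp maps and polarity at Fz, Cz and Pz. With a 200 ms pre-cue baseline, I need separate means for 200–250 ms (N2, Cz), 350–450 ms (N400, also repetition-sensitive) and 475–700 ms (Cz), split into presentations 1, 2, 3–4 and 5–6.

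I'll caption the late figure "Voltage change with repetition" and write the load section from gaze performance and CDA.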